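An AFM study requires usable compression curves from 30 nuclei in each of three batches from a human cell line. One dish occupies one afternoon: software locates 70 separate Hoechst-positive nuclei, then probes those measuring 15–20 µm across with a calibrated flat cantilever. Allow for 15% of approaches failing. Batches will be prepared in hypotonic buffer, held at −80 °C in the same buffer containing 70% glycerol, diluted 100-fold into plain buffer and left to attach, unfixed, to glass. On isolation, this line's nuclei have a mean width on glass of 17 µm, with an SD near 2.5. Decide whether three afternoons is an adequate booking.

With a mean of 17 µm and an SD of 2.5, roughly 67% of nuclei fall between 15 and 20 µm, assuming an approximately normal distribution. That gives 47 candidates from 70 and about 40 usable curves after failures. The sampling SD is around four, so a dish would miss 30 less than 1% of the time. Clumping and debris are largely dealt with by locating separate Hoechst-positive nuclei, and failed approaches are already counted.

Those widths, however, were measured on isolation. The nuclei being probed will have passed through 70% glycerol, storage at −80 °C and abrupt dilution. Concentrated glycerol can draw out water and alter chromatin packing, and unfixed nuclei need not regain their swollen size or spread on glass as before. Dilution leaves only 0.7% glycerol, which removes most concern about the measuring medium but does not show that earlier changes have reversed. Even a dish yielding 30 curves could do so by sampling the larger members of a shrunken population.

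A dish yielding too few would likewise suggest a size shift more than bad luck, and the margin is modest. At the same SD, a mean of 16 µm gives about 36 curves, 15 µm gives about 28, and 14 µm gives about 20. A loss of just 12% in width therefore makes a shortfall more likely than not. Recovery may be complete, but all three batches share the treatment, so any lasting shrinkage would threaten every afternoon.

Before confirming the booking, take one stored aliquot through the planned dilution and attachment, and measure about 100 nuclei on an ordinary fluorescence microscope. If roughly two thirds still fall within the window, book the three afternoons. If the fraction is around 60%, reserve a fourth as a spare, and if it is near half or lower, book at least two dishes per batch, scaled to the measured yield. Three afternoons is adequate only if the stored nuclei keep close to their original size.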